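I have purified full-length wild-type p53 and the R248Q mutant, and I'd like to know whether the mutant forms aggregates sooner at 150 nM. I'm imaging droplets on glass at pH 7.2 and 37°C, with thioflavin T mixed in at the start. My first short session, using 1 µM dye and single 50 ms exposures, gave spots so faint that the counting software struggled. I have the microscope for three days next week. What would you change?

Most people would raise the ThT to 10 or 20 µM for a comfortable excess. Unfortunately, even 10 µM can inhibit dilute p53 while it assembles, leaving you fewer aggregates to count. Your present 1 µM should show individual particles without significantly affecting the reaction, so improve the pictures first. Average about 50 of those exposures, then bandpass filter before detecting spots.

Spend next week confirming the dose, because the point where interference begins is uncertain. Grow each variant at 150 nM in 0, 0.5, 1, 5 and 10 µM ThT, using droplets of about 30 µL in a sealed, humid chamber. Just before the last images, top them all up to 10 µM with equal added volumes. This prevents better staining from disguising poorer growth. Choose the smallest dose that lets you track both variants live while matching their dye-free reactions in number, area and intensity.

Revisit fixed fields throughout the three days. At this dilution, a difference between variants may take many hours to emerge.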